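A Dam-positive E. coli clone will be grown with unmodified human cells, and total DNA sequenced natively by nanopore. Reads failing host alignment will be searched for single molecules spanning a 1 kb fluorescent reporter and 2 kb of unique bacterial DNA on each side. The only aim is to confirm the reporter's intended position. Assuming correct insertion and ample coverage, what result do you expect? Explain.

Model answer. Nanopore base errors are no obstacle, since matches extending over kilobases tolerate them.

The searched pool is a leftover fraction, and these mislead when all their contents are credited to one source. Likewise, pelleted Gag protein can overstate virus-like particle formation, probably because debris sediments too. Unaligned human repeats may well be present here. In a reference-free assembly they could inflate depth and form false plasmids, calling for selection by Dam methylation.

This question, however, depends only on individual reads containing the reporter between both bacterial flanks. Human repeats can neither imitate nor erase those. I expect multiple spanning reads, and would accept them as confirmation without further filtering.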